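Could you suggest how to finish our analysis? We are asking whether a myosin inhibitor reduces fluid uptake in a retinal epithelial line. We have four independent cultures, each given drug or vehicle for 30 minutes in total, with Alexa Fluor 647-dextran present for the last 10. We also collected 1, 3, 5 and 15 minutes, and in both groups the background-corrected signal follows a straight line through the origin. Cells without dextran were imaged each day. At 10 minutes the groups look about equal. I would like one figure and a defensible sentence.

The usual approach is to compare fluorescence after a single pulse, and its weakness is that it measures what entered minus what left. Where cells expel fluid within minutes, a drug that slows both movements can leave the total unchanged despite a large entry defect. That situation calls for a pulse of about 1 minute and a separate efflux measurement.

Your time course shows that this is not happening. Appreciable exit would bend the curve toward a plateau, whereas both of yours run straight from the origin, through the 1-minute point, to beyond your chosen pulse. Your 10-minute values therefore measure entry, and you can analyze them in the ordinary way without further experiments.

1. Outline the cells with the same settings throughout, ideally blind to treatment. Exclude dead cells and debris by a fixed rule, so that selection cannot favor either group.
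2. Confirm that the images are unsaturated and that acquisition settings match within each day.
3. Measure integrated fluorescence per cell and subtract the mean of that day's cells without dextran, which removes autofluorescence.
4. Average the cells within each culture and condition. Your sample size is four, because cells sharing a dish are not independent replicates.
5. Divide treated by vehicle for each culture. Take the logarithms of these ratios and calculate their mean and 95% confidence interval, which is the mean plus or minus 3.18 standard errors for four cultures. Convert back to ratios.
6. Plot the four paired values, with the time course as an inset to show that 10 minutes lies in the linear range.

If the interval is narrow and includes 1, write that the inhibitor did not detectably change the rate of fluid entry at this dose, and give the interval. If it is wide enough to include a reduction you would care about, add cultures using the same 10-minute pulse.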